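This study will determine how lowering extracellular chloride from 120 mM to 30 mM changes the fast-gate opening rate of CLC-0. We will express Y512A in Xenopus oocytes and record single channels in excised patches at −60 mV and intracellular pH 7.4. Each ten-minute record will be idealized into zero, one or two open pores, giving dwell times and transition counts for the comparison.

Before calculating rates, we will exclude zero-current events exceeding 5τ₀, together with their entry and exit transitions. We will fit τ₀ separately at each chloride concentration from the initial linear portion of the semilogarithmic cumulative zero-current dwell distribution. A 10 ms constant gives a 50 ms cutoff.

This is necessary because Y512A still inactivates frequently, and slow closures under 200 ms can escape visual editing and depress the apparent opening rate. If the chloride effect depends on the cutoff between 4τ₀ and 10τ₀, we will repeat the recordings in the cleaner C212S background.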